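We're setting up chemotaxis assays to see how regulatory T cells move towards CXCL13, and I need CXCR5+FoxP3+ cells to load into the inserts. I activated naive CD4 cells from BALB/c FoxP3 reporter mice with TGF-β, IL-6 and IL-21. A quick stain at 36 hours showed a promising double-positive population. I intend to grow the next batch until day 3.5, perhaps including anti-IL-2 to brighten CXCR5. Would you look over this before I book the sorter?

That early population is unlikely to last. With IL-6 and IL-21, naive cells pass briefly through a double-positive state, and hardly any retain FoxP3 by day 3.5. Anti-IL-2 also reduces FoxP3, so you would mostly be measuring migration of FoxP3-negative cells. Those cytokines suit Tregs recovered from immunised animals, whose FoxP3 holds up.

Here is what I would do:

1. Start 4×10⁴ naive cells in 200 µL complete RPMI in flat-bottom 96-plate wells coated with 2 µg/mL each of anti-CD3 and anti-CD28.
2. Immediately give only TGF-β (try 5 ng/mL), anti-IFN-γ and anti-IL-4 (try 10 µg/mL each). TGF-β supplies the CXCR5 signal too, but a day's delay loses nearly all of that effect.
3. Let the cells set their own IL-2 level, since extra represses CXCR5.
4. Book the sorter for day 3.5. FoxP3 comes first, so the 36-hour stain will look disappointing, but double-positives should eventually reach about 40% or more.

Yields are known from just one laboratory. Titrate in your strain, and verify FoxP3 protein intracellularly before trusting the reporter.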